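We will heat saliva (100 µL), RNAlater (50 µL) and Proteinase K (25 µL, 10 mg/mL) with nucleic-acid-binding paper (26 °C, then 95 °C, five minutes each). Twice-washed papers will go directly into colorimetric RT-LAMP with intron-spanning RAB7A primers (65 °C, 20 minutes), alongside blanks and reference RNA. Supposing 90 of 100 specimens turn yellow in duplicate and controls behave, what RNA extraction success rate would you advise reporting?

Colorimetric RT-LAMP works best with clean nucleic acid, because its weakly buffered indicator must turn yellow only through amplification. Saliva varies in pH, and RNAlater is acidic and very salty, so direct carryover could imitate a positive. Here, however, the nucleic acid is transferred on twice-washed paper. If each wash dilutes the retained liquid roughly tenfold or more, about 1% or less remains before further dilution in the mix. That is unlikely to change the colour, and any substantial carryover would show as yellowing before incubation.

Saliva also contains abundant genomic DNA, which the paper can capture. To inflate the rate, that DNA would have to amplify within 20 minutes in specimens lacking usable RNA. Intron-spanning primers strongly disfavour this, since LAMP needs several sites correctly arranged within a short stretch. An intronless copy could evade that protection, but nothing given points to one. A few reactions without reverse transcription, using a polymerase that cannot copy RNA, would provide confirmation.

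The advisable figure is therefore 90%, with a 95% confidence interval of roughly 82 to 95%, described as the proportion of specimens yielding amplifiable RAB7A RNA. It measures successful recovery and detection together, and does not imply full-length RNA or any particular yield.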